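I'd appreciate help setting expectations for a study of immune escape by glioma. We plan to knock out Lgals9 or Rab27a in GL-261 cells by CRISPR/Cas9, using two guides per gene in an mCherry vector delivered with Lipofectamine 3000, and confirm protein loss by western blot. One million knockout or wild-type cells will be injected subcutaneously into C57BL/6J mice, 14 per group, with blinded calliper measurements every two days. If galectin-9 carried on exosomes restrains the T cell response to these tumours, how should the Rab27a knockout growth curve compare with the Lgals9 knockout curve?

Consider what an edited cell goes through. It endures hours of lipid exposure and DNA cutting, then divides for weeks, normally losing the plasmid. By injection, that stress and the foreign Cas9 and mCherry proteins should be gone, provided you haven't selected stable integrants. It then waits in the syringe and adapts to the flank just as a wild-type cell does.

Could it simply divide more slowly? A 10% lower rate over ten doublings would halve tumour size. However, neither gene is core proliferation machinery, and two guides make shared off-target damage unlikely. I wouldn't expect this to dominate, and comparing doubling times would catch a substantial defect.

Once established, the Lgals9 knockout releases exosomes without galectin-9, while the Rab27a knockout makes galectin-9 but releases fewer exosomes. As T cells arrive over the next week or two, both are less protected. Residual secretion could help the Rab27a cell, while losing other suppressive cargo could hurt it, shifting the curve without reversing the effect.

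I would expect broadly similar curves, both below wild type and separating from it as the T cell response develops. Exact overlap isn't required. Restored growth after CD8 depletion would confirm immune control.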